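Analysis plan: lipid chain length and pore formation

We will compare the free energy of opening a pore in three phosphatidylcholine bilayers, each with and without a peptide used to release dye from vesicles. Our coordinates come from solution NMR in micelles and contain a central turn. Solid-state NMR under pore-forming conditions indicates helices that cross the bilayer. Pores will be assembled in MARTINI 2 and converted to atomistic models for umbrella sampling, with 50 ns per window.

Short atomistic windows inherit their peptide conformations from the coarse-grained stage. We will therefore assign every residue as helical, following the solid-state data. Copying the micelle turn would remove helical dihedral restraints and admit U-shaped peptides, which can survive conversion and add tens of kJ/mol to an apparently converged profile. Atomistic peptides remain free to bend.

Support for this choice is narrow and results vary between laboratories, so it may not apply here. We will count spanning and U-shaped peptides before and after conversion, and report a hinged preparation separately.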